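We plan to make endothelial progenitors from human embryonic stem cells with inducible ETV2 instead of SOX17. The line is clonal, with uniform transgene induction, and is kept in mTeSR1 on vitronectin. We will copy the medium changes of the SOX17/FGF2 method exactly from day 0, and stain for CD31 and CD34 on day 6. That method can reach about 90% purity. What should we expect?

Most people would worry about patchy transgene expression, but your uniformly inducing clone answers that.

I notice instead that your copying starts at day 0. Cells retain the effects of earlier nourishment, even when they look healthy in their new surroundings. Some Haemophilus strains started on little heme grow normally at first in depleted broth, yet already yield erratic RNA, probably because their reserves are running out.

Your starter culture is the mTeSR1 stock. It might hold purity down however faithfully you induce, and you would then blame ETV2 for the shortfall.

With SOX17, the 90% figure belongs to cells grown for several passages in albumin-free E8. Without that adaptation, expect roughly 50–65%. Nobody knows why, and the finding rests on one line, so I can't give you a number for ETV2 or promise that E8 helps it. To find out, move half your stock into E8 for three passages, a reasonable first choice, and leave half in mTeSR1. Induce them together, harvest both on day 6, and repeat with independent cultures. If E8 gives more double-positive cells, make it your maintenance medium before adjusting any doses.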